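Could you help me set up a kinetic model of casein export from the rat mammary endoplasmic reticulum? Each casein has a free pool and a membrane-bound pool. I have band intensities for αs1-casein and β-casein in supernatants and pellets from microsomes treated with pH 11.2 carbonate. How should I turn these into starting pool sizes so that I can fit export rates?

Most people would divide pellet signal by total signal. That inflates your bound pools, because carbonate leaves some luminal casein behind, and neither high salt nor flotation fixes this.

Remeasure before fitting. Give fresh microsomes 30 minutes at 4°C in micelle-dissociating buffer (25 mM HEPES-KOH pH 7.4, 20 mM EDTA, 150 mM NaCl, 5 mM DTT, 0.3% Tween 20) containing 0.1% saponin. Pellet at 110,000 g for an hour, wash and recalculate. Expect roughly a fifth or slightly less of αs1-casein to remain, with essentially no β-casein. The improvement has only qualitative support, so confirm that soluble protein disulfide isomerase is released.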